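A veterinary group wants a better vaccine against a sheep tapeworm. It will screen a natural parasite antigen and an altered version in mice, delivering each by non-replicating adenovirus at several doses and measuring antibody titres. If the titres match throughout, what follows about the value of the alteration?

Every titre here comes through adenovirus. A titre reflects antigen and delivery together, so a match describes only that pairing. Dilution leaves the pairing intact: at low multiplicity it mainly transduces fewer cells, each possibly still making enough antigen to hide a difference. Hence delivery itself needs varying.

With a retroviral envelope antigen in mice, a variant tied in adenovirus can raise stronger antibodies as adjuvanted protein. Treat the tapeworm tie as unresolved. Keep the altered antigen, and compare both proteins in about ten mice each, giving 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS.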